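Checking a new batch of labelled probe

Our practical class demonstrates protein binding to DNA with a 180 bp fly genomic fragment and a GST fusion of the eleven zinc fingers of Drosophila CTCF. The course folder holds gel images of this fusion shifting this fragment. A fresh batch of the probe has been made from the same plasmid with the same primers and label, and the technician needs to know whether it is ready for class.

Most people would reach for the stock zinc-finger fusion, and here that is correct. The fingers can miss sites that full-length CTCF binds, which matters when screening untested sequences, but they are already known to bind this fragment.

1. Incubate the new probe with the usual amount of fusion, to reproduce class conditions.
2. Set up the old probe in parallel, to confirm that the protein remains active.
3. Run both on a native gel beside protein-free samples, to locate unbound DNA.
4. Release the batch if both probes shift similarly, since that is all the demonstration requires.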